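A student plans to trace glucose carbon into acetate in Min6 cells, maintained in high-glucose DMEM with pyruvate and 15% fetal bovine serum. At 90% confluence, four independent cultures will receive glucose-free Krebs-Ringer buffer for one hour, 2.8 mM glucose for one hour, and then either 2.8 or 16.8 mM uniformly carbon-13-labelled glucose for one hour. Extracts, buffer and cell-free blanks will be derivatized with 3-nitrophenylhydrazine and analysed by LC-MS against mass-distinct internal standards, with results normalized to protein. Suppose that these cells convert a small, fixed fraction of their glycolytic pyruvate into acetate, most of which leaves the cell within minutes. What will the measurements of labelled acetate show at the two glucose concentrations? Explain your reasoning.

I start with what sets pyruvate production. In Min6 cells, glycolysis is governed largely by glucokinase, which is cooperative and half-saturated at around 8 mM glucose. Going from 2.8 to 16.8 mM should therefore raise flux severalfold, and a fixed fractional conversion carries that increase through to acetate. Uniformly labelled pyruvate loses one carbon on the way, giving acetate two mass units heavier than normal (M+2).

Could these cells have lost their glucose response? Min6 cultures can drift with passage, but weaker insulin secretion does not necessarily mean flat glycolysis. To erase this difference, flux would have to be nearly saturated at 2.8 mM, for example through extensive replacement of glucokinase by high-affinity hexokinases. Nothing here suggests that, and high-glucose DMEM is their usual medium. The two hours of preincubation also wash out medium pyruvate and lower metabolism towards baseline. Partial drift would shrink the difference while preserving its direction.

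I also wonder about background acetate, which is common in reagents and plasticware. It could obscure changes in total acetate or dilute the percentage enrichment, but its natural M+2 signal is only roughly 1% of the unlabelled derivative's peak. Natural-abundance correction and the cell-free blanks address this, including any labelled acetate in the tracer, provided the blanks contain the matching glucose concentration. The internal standards allow the labelled amount to be quantified directly.

I therefore expect more M+2 acetate per milligram of protein at 16.8 mM than at 2.8 mM, roughly severalfold, though not necessarily the sixfold ratio of the glucose concentrations. Most of it, and the clearest difference, will be in the buffer, where it accumulates over the hour. The extracts hold only a few minutes' production, so they should show much smaller amounts, probably also higher at 16.8 mM but possibly near the detection limit.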